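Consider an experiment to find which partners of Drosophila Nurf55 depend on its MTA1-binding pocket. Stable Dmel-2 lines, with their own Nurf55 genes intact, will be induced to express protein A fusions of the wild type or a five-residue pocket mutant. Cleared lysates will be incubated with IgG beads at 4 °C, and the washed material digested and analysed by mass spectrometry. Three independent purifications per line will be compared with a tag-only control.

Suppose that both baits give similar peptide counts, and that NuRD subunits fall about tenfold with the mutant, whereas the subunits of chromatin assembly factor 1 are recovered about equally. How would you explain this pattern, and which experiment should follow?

Let's draw Nurf55 as a propeller with the MTA1 pocket on its side. We alter five residues there, recover similar amounts of bait, and lose most of NuRD while keeping CAF-1. The natural reading is that the two complexes hold Nurf55 differently.

Could expression level produce that? Induced bait may well exceed native Nurf55, but the tag and induction are shared, and similar peptide counts argue against a large difference in captured bait. Those counts are coarse, and beads can saturate, so a lysate blot is worthwhile. Still, we would need an imbalance that cuts one established complex tenfold while sparing another. A modest expression difference is unlikely to do that, and the tag-only control covers background binding. Retained CAF-1 likewise argues against wholesale misfolding.

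What about the untagged Nurf55 still in the cells? It competes with the mutant, so tenfold less NuRD need not mean tenfold weaker binding. Could it also hold CAF-1 together and disguise a defect? CAF-1 normally contains one copy of Nurf55, so a complex carrying the native protein would not come down on our beads. Equal recovery in the face of that competition is good evidence that the mutant really binds.

So we conclude that incorporation into NuRD depends on this pocket, most likely through the fly MTA subunit, with the other subunits lost along with it. CAF-1 binds through another surface, or through contacts that tolerate these five substitutions. Next we should purify wild-type and mutant Nurf55 and measure direct binding to the MTA pocket-binding fragment and to the CAF-1 large subunit, p180. We expect much weaker MTA binding and little change for p180. Adding excess MTA peptide then tells us more: a complex containing both partners would show separate sites, whereas displacement of p180 would suggest overlapping sites with different critical residues.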